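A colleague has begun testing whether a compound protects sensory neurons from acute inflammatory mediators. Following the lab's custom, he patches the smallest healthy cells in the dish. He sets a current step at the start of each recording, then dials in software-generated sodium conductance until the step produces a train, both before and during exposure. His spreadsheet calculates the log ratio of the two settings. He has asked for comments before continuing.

Targeting small neurons is standard in pain research, but for this measurement it throws away most of the signal. They are nearly repetitive to begin with. Mediators take all sizes to a similar low threshold, so medium and large cells fall by something like a half to two thirds, while the drop in small cells is easily lost in scatter. He could miss a compound that works perfectly. I recommend these revisions.

First, and most importantly, he should recruit neurons exceeding 30 µm that respond transiently and become repetitive with added conductance. Some will destabilise the clamp before converting, so he needs spares. His small cells belong in a separate analysis.

Second, he should hold temperature and simulated kinetics steady, and offset the mediators' depolarisation by bringing each cell back to −65 mV.

Third, the fixed step must go, since it may become suprathreshold as the cell changes. In both conditions he should bracket rheobase to 50 pA with two-second pulses, rechecking after each conductance increase. The lowest conductance giving more than three spikes at rheobase, divided by capacitance, is his threshold.

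Fourth, a cell made repetitive by mediators alone has a threshold of zero. His spreadsheet would return an error for exactly these strong responders. He should retain them, calculate Δ as before minus during, and compare treatments with baseline as a covariate.

Fifth, he should estimate Δ and its SD with vehicle, and check drift without mediators. Unchanged rheobase or input resistance does not mean a cell failed to respond. Each group then needs about 16 × (SD/(fΔ))² cells for 80% power at the 5% level, where f is the fraction blocked. Eight per group would reveal only a block of roughly 70% or more.

The pilot matters because the evidence is slim and size cutoffs differ between species. Small neurons may still be sensitised in other ways. If the compound's target occurs only in them, he should keep them and either record many more or measure something else.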